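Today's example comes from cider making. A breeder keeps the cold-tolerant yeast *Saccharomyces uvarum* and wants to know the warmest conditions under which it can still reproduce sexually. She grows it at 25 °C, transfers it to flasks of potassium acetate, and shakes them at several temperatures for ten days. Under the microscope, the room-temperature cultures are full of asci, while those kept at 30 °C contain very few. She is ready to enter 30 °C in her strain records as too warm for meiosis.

Before she writes that down, she should try acetate agar, because the upper limit for sporulation depends on the culture method. For this species, 30 °C is hot, and a strain that barely sporulates in liquid can sporulate in most cells on plates. She should spread water-resuspended cells on 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar, incubate for ten days at 30 °C alongside cooler control plates, and count again. Plates do not rescue every strain, but flasks alone cannot establish her yeast's limit.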